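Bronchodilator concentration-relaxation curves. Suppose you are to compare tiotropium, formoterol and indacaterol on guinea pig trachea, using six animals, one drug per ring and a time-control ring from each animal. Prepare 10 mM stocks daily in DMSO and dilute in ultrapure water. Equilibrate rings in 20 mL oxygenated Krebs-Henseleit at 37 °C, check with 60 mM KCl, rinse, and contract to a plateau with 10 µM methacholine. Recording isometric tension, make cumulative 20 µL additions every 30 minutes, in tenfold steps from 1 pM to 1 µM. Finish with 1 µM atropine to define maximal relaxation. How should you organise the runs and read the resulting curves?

Run four rings from each animal in parallel, randomising the three drugs and the time control among baths and tracheal positions. Make seven additions over 3.5 hours, giving the control matching vehicle, and read tension at the end of each interval. Express relaxation as a percentage of the span from methacholine plateau to atropine baseline, and correct for that animal's control drift. Fit each ring's curve, then compare pEC50 and maximal relaxation within animals (n = 6). Report these as 30-minute potencies, since low tiotropium concentrations equilibrate slowly.

Accumulating DMSO is too dilute to distort the curves. Each addition is diluted a thousandfold, so the top dose needs a working solution of about 1 mM, containing 10% DMSO. That delivers 2 µL of DMSO into 20 mL, or 0.01%, and all earlier doses bring the total to only about 0.011%. Effects on tone generally need at least several tenths of a percent. You can attribute the corrected relaxation to the drugs, with a curve further left indicating greater potency.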